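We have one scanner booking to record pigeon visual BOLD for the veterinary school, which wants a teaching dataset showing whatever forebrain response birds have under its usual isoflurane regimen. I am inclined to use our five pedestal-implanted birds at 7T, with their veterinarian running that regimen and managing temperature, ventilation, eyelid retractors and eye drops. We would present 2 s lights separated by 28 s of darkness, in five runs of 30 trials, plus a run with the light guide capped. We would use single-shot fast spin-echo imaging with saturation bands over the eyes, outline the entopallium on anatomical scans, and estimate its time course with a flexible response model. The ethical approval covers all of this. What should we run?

Isoflurane may weaken or delay the BOLD response by suppressing neural activity and dilating vessels. That would trouble me if I wanted to describe awake pigeon vision, but the school wants to see what happens under its own regimen. A small or undetectable response would still serve, whereas changing the anaesthetic would answer a different question.

What matters is whether anything besides visual processing separates the light periods from darkness. Eye movements could follow the flashes and contaminate the forebrain signal, but anaesthesia and the saturation bands should largely prevent that, while the pedestals restrain the head. Switching the lamp could introduce an electrical artefact, but the capped run retains the switching and removes the light. That run has fewer trials and occurs at a different point in the anaesthetic, so it is an imperfect baseline. Still, it should expose a gross artefact, and each response is estimated against its surrounding darkness, making slow drift an unlikely mimic.

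Could I get a flat trace for purely technical reasons? Retractors and drops keep the eyes open and clear, and the veterinarian is controlling temperature and ventilation. Spin-echo imaging sacrifices some sensitivity, but avoids much of the signal loss near the air-filled skull. The 28 s gap should allow recovery, and the flexible model can accommodate an unusual response shape. With 150 trials per bird in an anatomically chosen region, I am reasonably confident of detecting a substantial response, although finding none would not prove that the neurons were silent.

I will run the protocol as proposed in all five birds. It takes 90 minutes of functional imaging each, plus setup and anatomy, and I see no addition that would justify more of our single booking. The school will get the entopallial time courses with their uncertainty, whatever their size.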